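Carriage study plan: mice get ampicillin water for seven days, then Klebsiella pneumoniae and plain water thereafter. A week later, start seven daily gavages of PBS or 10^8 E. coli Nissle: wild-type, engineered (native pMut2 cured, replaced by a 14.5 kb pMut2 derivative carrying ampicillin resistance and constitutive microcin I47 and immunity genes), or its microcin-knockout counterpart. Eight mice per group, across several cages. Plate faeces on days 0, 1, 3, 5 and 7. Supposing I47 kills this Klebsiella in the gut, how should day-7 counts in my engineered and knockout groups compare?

Ampicillin ends a week before Nissle dosing, so no antibiotic selects for the 14.5 kb plasmid in the gut. Could it be lost quickly enough to hide the microcin's effect? Most cells would have to shed it within about a day, because each gavage supplies another 10^8 plasmid-bearing bacteria. That is unlikely. pMut2 is naturally maintained in Nissle without selection, and curing the native copy removes the incompatible competitor that could displace the derivative. The added genes may cost some growth, but even a pessimistic loss of 1% per division over roughly ten divisions would leave about 90% carrying the plasmid at the next dose. Production should continue all week.

The knockout group shares the host strain, plasmid backbone and dosing, so ordinary competition from Nissle should be similar in both groups, leaving microcin killing as the difference. Given that I47 kills this strain in the gut, day-7 Klebsiella counts per gram of faeces should be lower in the engineered group than in the knockout group, which should resemble the wild-type Nissle group.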